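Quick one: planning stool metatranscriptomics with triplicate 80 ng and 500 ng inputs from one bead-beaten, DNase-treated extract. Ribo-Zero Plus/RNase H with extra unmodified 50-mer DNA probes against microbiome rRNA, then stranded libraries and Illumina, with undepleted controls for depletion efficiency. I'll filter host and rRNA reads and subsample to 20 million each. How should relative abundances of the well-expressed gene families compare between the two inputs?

Both inputs come from one extract, so lysis bias and RNA quality are shared, and any disagreement must arise during depletion or library preparation.

The added probes could pair partially with some messenger RNAs and direct RNase H to cut them. That would change this comparison only if the loss differed substantially between 80 and 500 ng. With probes in excess at the same concentration, the fraction of a susceptible transcript lost should be similar at both inputs. Gene families also usually pool sequences from several organisms, diluting the effect of any one match. The undepleted controls can reveal large shared distortions among the most abundant families.

The lower input could also yield fewer distinct molecules and more PCR duplicates. However, if roughly 2–5% of the RNA is messenger RNA, 80 ng supplies a few nanograms, or billions of fragments before library losses. That is ample for well-expressed families, so extra scatter should mainly affect rare ones. Any difference in residual rRNA chiefly changes how much sequencing is needed to retain 20 million reads after filtering.

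Relative abundances of the well-expressed gene families should therefore agree closely between 80 and 500 ng, lying near the identity line, with differences comparable to or slightly greater than those among triplicates. The 80 ng libraries may show somewhat more duplication and noise at low abundance, but no substantial systematic shift is expected.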